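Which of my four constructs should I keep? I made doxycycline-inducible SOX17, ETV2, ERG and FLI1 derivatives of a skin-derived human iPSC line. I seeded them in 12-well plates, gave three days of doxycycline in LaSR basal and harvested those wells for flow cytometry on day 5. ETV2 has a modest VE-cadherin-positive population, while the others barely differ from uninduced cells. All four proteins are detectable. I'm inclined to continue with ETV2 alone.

Keep all four for now, because your cells were never passaged and saw only one induction medium. SOX17 can look almost inactive that way, yet turn nearly half the cells VE-cadherin-positive after sparse replating, with the same three days of doxycycline and no added growth factor. You may be underselling ETV2 as well. Plain DMEM/F12 can take it from roughly a third of cells to nearly all, without passaging.

Give each construct six conditions: LaSR basal, mTeSR and plain DMEM/F12, each with and without replating. For the replated wells, use Accutase on day 2 and seed about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and continued doxycycline. Include uninduced controls, and keep maintenance medium and added growth factors identical.

Count the harvested cells, and gate VE-cadherin, CD34 and CD31 individually. SOX17 gives little CD31 until you add FGF2, so a double-positive gate could hide its response.

The case for replating rests largely on SOX17 in one line, and ERG and FLI1 may not benefit. Drop them if they stay low across media, densities and induction lengths.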